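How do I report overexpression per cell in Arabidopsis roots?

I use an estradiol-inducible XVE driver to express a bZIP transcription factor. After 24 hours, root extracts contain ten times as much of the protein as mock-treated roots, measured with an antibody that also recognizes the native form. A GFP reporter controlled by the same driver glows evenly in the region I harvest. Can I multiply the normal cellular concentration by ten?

Immunolabel the bZIP protein in roots and measure the share of cells that respond before multiplying anything. An extract gives the same band whether the extra protein is spread evenly or packed into a few cells. Your reporter doesn't settle this, because two proteins under one driver can accumulate differently. Evidence for that problem is limited and may not carry over to your line, so test it directly.

Fix mock and induced seedlings at the age, estradiol dose and time used for extraction. Select cells by DAPI so that dark ones are included, avoid saturation, and subtract background. If the intensity histogram moves up as a whole, multiplying by ten is reasonable.

If it splits, use the mock roots to define positives and obtain their fraction, f, per root. Your multiplier for those cells is 1 + 9/f, provided the others remain at baseline. For illustration, f = 0.3 gives 31.

Treat this as approximate, since it assumes similar sizes and native levels, and root cell types differ. Check it against the imaged intensities and see how much it moves with the threshold.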